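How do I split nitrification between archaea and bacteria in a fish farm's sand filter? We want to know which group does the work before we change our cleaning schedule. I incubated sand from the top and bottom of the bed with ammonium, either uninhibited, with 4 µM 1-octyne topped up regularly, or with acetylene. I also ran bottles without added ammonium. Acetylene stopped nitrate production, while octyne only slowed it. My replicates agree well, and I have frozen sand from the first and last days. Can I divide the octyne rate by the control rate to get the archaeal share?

**Best answer:** That gives only an upper bound. Without growth, and with archaea unaffected, your ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity surviving octyne. In sediment, f can run from roughly a tenth to over half despite top-ups. If half survives, a filter with no active archaea looks half archaeal. Neither tight replicates nor your acetylene result excludes this.

1. Start with the frozen sand. Quantify bacterial and archaeal amoA by qPCR in every treatment. Bacterial growth alongside nitrate production under octyne indicates incomplete inhibition, assuming these bacteria grow only by oxidizing ammonia.
2. Compare archaeal growth across treatments. If it is similar under acetylene, it probably does not reflect nitrification.
3. Calculate rates from nitrate, since nitrogen released by the sand masks ammonium consumption.
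4. If bacteria escaped, fit all treatments jointly, separately for each layer. Give each group r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B. Here vmax is the maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. Nitrate production is the summed rate. Assume one amoA copy per archaeon and three per bacterium.
5. Fix f at one without inhibitor and zero with acetylene. Estimate bacterial f under octyne. Add ammonium release, assimilation or nitrification-independent archaeal growth if needed.
6. Use Bayesian fitting with literature priors, log-transformed nitrate and gene counts, and extra weight on scarce measurements. Integrate each group's uninhibited rate to get its share. Distrust poor fits, and flag parameters that merely repeat their priors.

Evidence for this failure is limited to gene counts and modeling, so try several doses on your own sand. Also assay complete ammonia oxidizers (comammox), which standard primers miss.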